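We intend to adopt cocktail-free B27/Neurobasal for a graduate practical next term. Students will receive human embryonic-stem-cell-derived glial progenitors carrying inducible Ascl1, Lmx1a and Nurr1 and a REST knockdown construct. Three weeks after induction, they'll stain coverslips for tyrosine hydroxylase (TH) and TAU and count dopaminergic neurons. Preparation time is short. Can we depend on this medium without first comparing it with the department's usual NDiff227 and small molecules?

Yes. Your cells, factors and REST knockdown are the combination in which this medium works, so you can choose it without a preliminary comparison. Expect about a third of neurons to be TH-positive on day 21, against a few percent in NDiff227 with its cocktail. Total neuron numbers are similar.

What matters is copying the complete formulation, since the new base and the absence of the cocktail both contribute.

1. Start doxycycline at 2 µg/mL on day 1 and keep it in every feed.
2. On day 3, move to Neurobasal with B27 lacking vitamin A at 1:50, L-glutamine and non-essential amino acids at 1:100 each, and penicillin-streptomycin at 1:500.
3. Include LM22A4 at 2 µM, GDNF at 2 ng/mL, NT3 at 10 ng/mL and dibutyryl-cAMP at 0.5 mM.
4. Leave out CHIR99021, the SMAD inhibitors and valproate.

More dividing cells will remain, so have students divide TH-positive neurons by TAU-positive neurons instead of by all nuclei. They should report TH-positive neurons, since this stain doesn't establish midbrain identity. Put the recipe in the handout and go ahead.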